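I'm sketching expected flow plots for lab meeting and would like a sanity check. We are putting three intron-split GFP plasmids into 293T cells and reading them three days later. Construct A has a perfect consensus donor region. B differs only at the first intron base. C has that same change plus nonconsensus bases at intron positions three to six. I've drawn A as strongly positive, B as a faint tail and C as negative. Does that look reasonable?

Redraw B with a substantial green population, possibly almost as numerous as A's. A faint tail is what experience with endogenous genes suggests, but B's intact flanks probably still recruit U1, and transfected cells carry enough copies to glow despite imperfect splicing.

Count hits when predicting these reporters. One changed donor base stays on, whereas two changed donor bases, or one plus a damaged flank, turn it off. That makes C your negative. The supporting evidence is narrow, so compare all three under identical gates, and look at intensity because B need not be equally bright.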